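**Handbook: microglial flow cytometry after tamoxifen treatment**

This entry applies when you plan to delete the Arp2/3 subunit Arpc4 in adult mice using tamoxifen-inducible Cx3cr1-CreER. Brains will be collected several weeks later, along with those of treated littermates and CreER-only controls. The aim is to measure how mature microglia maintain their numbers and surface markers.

1. Pilot a few mutants and controls together. Developmental Arpc4 deletion with constitutive Cx3cr1-Cre leaves adult mouse microglia CD45-low but divided into CD11b-high and CD11b-low populations. Whether adult deletion does so is unsettled, and it would make routine gating lose cells.
2. Gate live CD45-positive singlets, excluding CD3, CD19, Ly6C and Ly6G, to remove other leukocytes without relying on CD11b.
3. Compare CD45 and all CD11b intensities, so that shifted cells remain visible.
4. Report both populations if mutants split. If they don't, and the CD45-low, CD11b-high gate contains them, use that gate.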